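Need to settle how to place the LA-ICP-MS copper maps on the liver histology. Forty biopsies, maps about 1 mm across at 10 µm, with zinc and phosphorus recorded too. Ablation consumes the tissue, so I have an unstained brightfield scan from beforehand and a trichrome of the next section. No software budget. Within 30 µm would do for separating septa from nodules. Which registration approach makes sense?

Use the unstained scan as a bridge, with landmark registration in Fiji's free BigWarp plugin. It shows the very tissue you ablated, so you can solve the change of modality and the change of section separately.

- Export the elements as a 32-bit stack and check the pixel size in both directions, since one comes from line spacing and the other from scan speed and cycle time.
- Register phosphorus to the unstained scan with an affine transform and six to eight landmarks on edges and lumens. Use zinc if phosphorus is noisy. Leave copper out, because aligning on it would bias the distribution you are measuring.
- Register the trichrome to the unstained scan, cropped to the mapped area plus a margin. Start with affine and 10 to 15 landmarks, moving to a thin plate spline only if local distortion remains.
- Outline septa and nodules on the trichrome in QuPath, then carry the masks through both transforms onto the copper grid with nearest neighbour interpolation. This leaves the copper values untouched.
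- Check the whole chain on about five landmarks per biopsy that were not used for fitting.

Your 30 µm target is realistic for the first step but borderline across sections, where septal edges really do shift. Exclude about 30 µm on either side of each boundary, and confirm that the conclusion survives at 50 µm. Report that border zone separately, because copper often accumulates in periseptal hepatocytes. Septa thinner than about 60 µm will have no usable interior.

Where the sections correspond poorly, draw the septa directly on the unstained scan or phosphorus map, where they are usually low in signal, using the trichrome as a guide. If the unstained scan is too faint, register phosphorus straight to the trichrome.

Pilot this on three biopsies, including the worst. At perhaps 20 minutes each, forty is about two days' work, so automating with elastix only pays if many more are coming.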